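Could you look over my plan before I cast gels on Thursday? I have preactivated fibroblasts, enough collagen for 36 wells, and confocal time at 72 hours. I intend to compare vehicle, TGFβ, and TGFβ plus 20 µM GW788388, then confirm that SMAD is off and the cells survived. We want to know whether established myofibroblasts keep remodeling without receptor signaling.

Spend those wells on a titration. GW788388 can suppress remodeling at low micromolar doses and lose that effect above 10 µM without toxicity. LY2109761 behaves similarly, and at 20 µM it induces remodeling by itself through MEK–ERK while SMAD stays off. That mechanism is unconfirmed for your compound, but your checks could pass and still leave you wrongly claiming receptor independence.

Use vehicle plus 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ. Triplicates fill your 36 wells. Give the drug a 90-minute head start and hold DMSO constant, no higher than 0.2%.

First confirm that TGFβ alone (T) clearly exceeds vehicle (C). Then plot (T − D)/(T − C) for each combined treatment (D), without forcing a monotonic curve. Falling inhibition at the top indicates a rebound, and drug-only wells above C indicate stimulation by the compound.

In parallel cultures, measure SMAD activity, death and phospho-ERK normalized to total ERK. Repeat your comparison at the lowest dose that stops SMAD signaling and reduces remodeling without increasing the other two.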